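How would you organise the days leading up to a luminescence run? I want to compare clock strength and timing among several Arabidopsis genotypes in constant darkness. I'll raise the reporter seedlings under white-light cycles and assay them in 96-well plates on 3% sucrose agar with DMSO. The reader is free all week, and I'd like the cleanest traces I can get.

Most people would first let the loaded plate settle for a few light/dark cycles. That backfires: one to three extra cycles progressively weaken Arabidopsis rhythms in darkness and delay them about an hour apiece. After three, expect roughly a quarter of seedlings to fail fitting.

When scoring, assign failures a relative amplitude error of 1 so that weak seedlings count, and report that mean with the fitted-only mean and failure percentage. Sow all genotypes together, transfer them together on the afternoon they are six days old, and start recording at that dusk.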